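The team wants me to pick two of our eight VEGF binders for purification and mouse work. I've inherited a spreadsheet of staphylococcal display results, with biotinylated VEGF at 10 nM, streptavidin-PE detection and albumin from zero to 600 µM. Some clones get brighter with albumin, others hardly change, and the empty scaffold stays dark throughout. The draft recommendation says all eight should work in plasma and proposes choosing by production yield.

Choosing by yield only makes sense if all eight really tolerate albumin, and I can't tell that yet. At these concentrations albumin can raise the readout from VEGF-bound cells generally. The dark scaffold captures no VEGF, so it says nothing about this. My steady clones might be losing occupancy under a rising baseline, and the brightening ones needn't have gained affinity.

Before committing mice, I'll repeat the full titration beside a VEGF binder from a different scaffold that doesn't bind albumin. I'll keep the empty scaffold, add an irrelevant binder and check the tag for albumin binding.

For each well I'll take fluorescence minus background, over display. Each clone's fold change from zero albumin then gets divided by the reference's fold change. Clones near one stay on the shortlist, and yield can decide among them. Those reproducibly lower need an independent competition measurement first.

Little evidence exists on how widely this rise occurs, and the correction hasn't been validated. I'll match occupancy as closely as I can, see whether a second reference gives the same shortlist, and ignore small differences.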